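A supply that is used by one participant is unavailable to the next, so an apparently helpful ingredient can reduce output.

Consider making a guanidine by joining a secondary amine to a reactive intermediate. If the base in the flask is tetramethylpiperidine, itself a secondary amine, it attacks that intermediate too, and side products accumulate at the product's expense.

Now consider flooding a fly's developing wing with an always-active receptor. Signalling that depends on a related receptor falls, probably because both need the same co-receptor. The chemistry differs, but each case has two claims on one stock.

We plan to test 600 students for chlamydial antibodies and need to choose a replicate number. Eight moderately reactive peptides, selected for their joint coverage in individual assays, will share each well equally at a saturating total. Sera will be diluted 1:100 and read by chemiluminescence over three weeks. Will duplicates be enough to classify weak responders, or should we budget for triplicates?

This design also divides a fixed stock, so each user may deliver less.

| Case | Stock | Intended user | Rival |
|---|---|---|---|
| Flask | Intermediate | Amine | Base |
| Wing | Probably co-receptor | Native receptor | Added receptor |
| Well | Surface | Recognised peptide | Other peptides |

Weak responders may read consistently negative, and a third replicate would only make that error more precise.

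A fact particular to these assays is that mixtures typically fall below the serum's best peptide even with antigen to spare, probably because an antibody's second arm finds no match. Moderate peptides can lose substantial sensitivity, and strong ones much less.

Reports on small mixtures conflict, so run a pilot before budgeting. Test the same sera both ways, and give the mixture its own cutoff. Calculate retention as mixed signal divided by best individual signal, separately for weak reactors. Sera whose best signal lies below the cutoff divided by typical retention are at risk. If there are many, spend the extra wells on separate peptides.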